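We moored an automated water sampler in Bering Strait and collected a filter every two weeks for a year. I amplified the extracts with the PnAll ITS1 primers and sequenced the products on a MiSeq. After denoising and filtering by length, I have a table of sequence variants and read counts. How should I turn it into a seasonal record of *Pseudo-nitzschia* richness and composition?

A quick tally of that table could overstate richness and show false declines in real species whenever cold water arrives. PnAll also amplifies *Fragilariopsis oceanica*, which is common in Arctic water. Its product, 190 bp before primer trimming, survives your length filter. If it supplies half the reads, every *Pseudo-nitzschia* proportion is halved.

1. Compare each variant with references that include *Fragilariopsis* and other polar diatoms. A database containing only *Pseudo-nitzschia* can force wrong matches.
2. Label variants as confirmed targets, non-targets or unassigned. Amplification alone does not establish the genus.
3. Merge confirmed variants by species and count those species. Add unassigned variants only for an upper estimate.
4. Divide each species' reads by all confirmed *Pseudo-nitzschia* reads for that date. Dates without any have zero richness and undefined proportions.
5. Plot non-target and unassigned reads separately as fractions of all reads.

Finally, see whether adding unassigned reads to the denominator changes the seasonal pattern, and pursue their identities if it does. Your proportions represent amplified ITS1 copies rather than cells.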